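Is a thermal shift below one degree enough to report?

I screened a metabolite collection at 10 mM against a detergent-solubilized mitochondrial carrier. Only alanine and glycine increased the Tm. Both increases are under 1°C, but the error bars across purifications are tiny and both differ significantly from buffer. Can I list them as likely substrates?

Not yet. Your statistics establish stabilization, which these compounds can produce nonspecifically, at around 0.5–1°C for 10 mM. Finding two related hits among many blanks does not establish recognition either.

Get several mitochondrial carriers with known, unrelated substrates, such as phosphate or ADP/ATP. Under matching conditions, measure them and your target with 0, 10 and 50 mM of each hit, and compare the increases over each protein's own baseline. Pursue transport assays if your target clearly exceeds the others. Without that comparison, write "compatible with nonspecific stabilization and insufficient to identify a substrate."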